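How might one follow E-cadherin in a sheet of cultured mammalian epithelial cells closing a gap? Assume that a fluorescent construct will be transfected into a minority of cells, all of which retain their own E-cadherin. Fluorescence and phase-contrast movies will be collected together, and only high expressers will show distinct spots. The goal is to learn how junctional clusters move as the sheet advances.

Distinct spots require abundant added protein. Each intact copy can bind neighboring cells through its ectodomain and engage the cytoskeleton through its tail, so visibility comes with opportunities to interfere.

Removing the outer connection seems sufficient, yet abundant ectodomain-deleted, tail-bearing Cadherin-2 blocks chain migration in zebrafish granule cells. Those cells do migrate when EC2–EC4 are absent and a fluorescent protein replaces the tail. Severing both connections might explain this, but so might the constructs' differing ectodomain deletions. Since neither deletion is known to suffice, copy both, retaining everything else.

E-cadherin in epithelia lies outside that result, so a test must follow. Untransfected neighbors supply the standard: compare when bright cells start, whether they stay in the group and where they head, with a dominant negative showing disruption. Speed alone would miss wandering. If they lag, try lower expression and retest.

Finally, tolerance does not imply faithful labeling. Counterstain membranes, and check colocalization and co-immunoprecipitation with differently tagged intact E-cadherin. If movement and association both pass, measure the flow and attribute it to the reporter.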